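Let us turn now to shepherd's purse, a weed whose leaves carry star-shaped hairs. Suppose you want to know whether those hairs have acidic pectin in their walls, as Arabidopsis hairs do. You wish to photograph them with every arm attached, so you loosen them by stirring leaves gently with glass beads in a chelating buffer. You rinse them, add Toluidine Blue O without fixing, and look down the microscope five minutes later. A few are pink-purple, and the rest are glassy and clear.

You may be tempted to say that most lack pectin, or that the chelator removed it. First give the dye more time. In Arabidopsis, vortexed hairs colour in five minutes, while gently stirred hairs mostly look just like yours and are pink-purple after an hour. The likely reason, although it has not been proven, is that rough handling injures cells and lets dye in. Your careful handling may simply have kept it out.

We cannot assume that another species keeps the same timetable, so take an hour as your first guess and test it. Set up closed tubes containing 20 microlitres of suspension and 20 microlitres of 0.02% dye, in the dark at room temperature. Read them at 5, 30, 60 and 120 minutes, alongside some vortexed hairs. Each time, divide the number of pink-purple hairs by every hair you examined. Work at a time when that fraction has stopped climbing, and go longer if it is still rising. Should the hairs stay pale, try Ruthenium Red before you claim that pectin is absent.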